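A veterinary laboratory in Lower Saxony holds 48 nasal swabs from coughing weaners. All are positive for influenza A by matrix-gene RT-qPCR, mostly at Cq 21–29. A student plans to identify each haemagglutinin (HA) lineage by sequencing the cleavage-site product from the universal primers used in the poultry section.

**Will these viral loads ensure sequences?**
No. Primers validated mainly on avian viruses can fit swine lineages poorly. Most swabs may fail, including strong ones.

**What should replace that pair?**
Align recent regional avian-like H1, human-like H1, pandemic H1 and H3 separately. Design one pair each, spanning 180–230 bases across the cleavage site, with little degeneracy and closely matched 3′ ends. Pool at 0.2 µM per primer for one-step RT-PCR, then sequence.

**What yield is realistic?**
Expect most swabs below Cq 30 and few above. Evidence is limited, so pilot every lineage.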